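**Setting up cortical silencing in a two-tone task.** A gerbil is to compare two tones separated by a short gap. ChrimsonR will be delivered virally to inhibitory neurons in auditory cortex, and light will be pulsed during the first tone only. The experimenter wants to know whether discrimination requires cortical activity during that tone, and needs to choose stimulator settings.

**Likely mistake.** Picking a high frequency for safety can blur the timing. In mouse secondary motor cortex, 10 Hz (2 ms, 2 mW) suppresses nearby cells entirely, while quicker pulsing leaves them inhibited afterward. If gerbil cortex behaves similarly, you could also silence the gap.

**What to do.** Calibrate in awake gerbils, since the mouse setting may not transfer. Compare 5, 10, 20 and 40 Hz with no light, discarding light-excited units. Go down if firing stays depressed after the train, and up if it returns between pulses. Keep the lowest frequency that avoids both.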